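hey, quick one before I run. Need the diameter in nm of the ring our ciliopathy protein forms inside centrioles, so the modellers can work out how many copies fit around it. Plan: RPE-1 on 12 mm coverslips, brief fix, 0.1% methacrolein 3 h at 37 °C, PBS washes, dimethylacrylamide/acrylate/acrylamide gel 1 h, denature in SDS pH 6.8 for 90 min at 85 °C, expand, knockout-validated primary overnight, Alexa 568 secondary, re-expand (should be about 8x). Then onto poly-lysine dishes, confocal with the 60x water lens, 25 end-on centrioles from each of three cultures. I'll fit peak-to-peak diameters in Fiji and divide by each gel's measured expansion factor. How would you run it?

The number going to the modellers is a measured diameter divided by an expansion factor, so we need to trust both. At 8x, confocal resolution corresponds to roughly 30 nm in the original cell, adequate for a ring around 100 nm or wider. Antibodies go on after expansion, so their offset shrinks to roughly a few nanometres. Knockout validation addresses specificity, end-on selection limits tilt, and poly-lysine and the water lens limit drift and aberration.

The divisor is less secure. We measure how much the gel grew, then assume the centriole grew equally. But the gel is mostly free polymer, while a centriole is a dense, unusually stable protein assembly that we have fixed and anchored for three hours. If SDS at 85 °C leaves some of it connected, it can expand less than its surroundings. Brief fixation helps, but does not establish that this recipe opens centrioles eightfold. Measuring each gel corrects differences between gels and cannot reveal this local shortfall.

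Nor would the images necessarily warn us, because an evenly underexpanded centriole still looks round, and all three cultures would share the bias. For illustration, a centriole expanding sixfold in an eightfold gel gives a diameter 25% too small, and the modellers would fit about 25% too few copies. A ruler inside the centriole would detect this, though it could not guarantee that a partly opened wall and the ring within it had stretched alike. So we should ask whether those three hours of anchoring are needed. Methacrolein is a small aldehyde that reaches a single layer of cells quickly. Once enough anchors are attached, further reaction may only make the assembly harder for SDS to separate.

Chemistry takes us that far, but gives no timescale. That part had to be measured experimentally: under your conditions, the best centriole expansion comes at about 7 to 10 minutes, with smaller rings on either side, and hours of treatment cost roughly a third of the diameter. Overfixation is the likely cause, though it is unproven. Dividing by the gel factor would then give the modellers a ring with room for far too few copies.

I would make two changes. Shorten the 0.1% methacrolein step to 7 to 10 minutes at 37 °C, washing it out immediately. Then, since the timing has not been widely tested, co-stain tubulin and measure about 20 end-on walls at a consistent height. Convert your ring diameters once the wall's expansion over its native size agrees with the gel's.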